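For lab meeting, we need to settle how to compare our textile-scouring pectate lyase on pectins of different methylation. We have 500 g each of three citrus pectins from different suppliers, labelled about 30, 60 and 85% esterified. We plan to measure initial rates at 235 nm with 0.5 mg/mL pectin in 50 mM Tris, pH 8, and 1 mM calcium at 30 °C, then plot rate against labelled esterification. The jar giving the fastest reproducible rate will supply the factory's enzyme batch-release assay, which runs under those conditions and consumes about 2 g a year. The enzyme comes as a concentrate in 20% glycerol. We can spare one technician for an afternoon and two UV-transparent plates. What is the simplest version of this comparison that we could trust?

Can three suppliers' pectins isolate the effect of methylation? No, because ester distribution, chain length, purity and salts may also differ. But the decision is which jar works best under the release conditions, and the plan measures that directly.

Would those differences matter when the jar is replaced? It holds 500/2 = 250 years of supply, so even at several times the expected use, shelf life matters long before replacement. I see no need to characterise the pectins or prepare a matched series.

Is there enough substrate for an initial rate? At roughly 190 g per mole of residues, 0.5 g/L gives 0.5/190 ≈ 2.6 mM, of which 0.15 × 2.6 ≈ 0.4 mM is unesterified in the most methylated jar. Assuming a 0.5 cm path and an absorption coefficient near 5,000 M⁻¹ cm⁻¹, a rise of 0.05 needs 0.05/(5,000 × 0.5) = 20 µM product. That leaves room, and a jar that runs out of cleavable sites sooner would make a poor release substrate anyway.

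Could glycerol distort the ranking? It barely absorbs at 235 nm, and equal enzyme additions put the same amount in every well.

Could something else imitate activity? Calcium might cloud the least esterified pectin, and the most esterified might undergo slow spontaneous elimination at pH 8. Either risk should show up without enzyme.

What would I run, then? I would keep your plan, using one plate to find an enzyme dilution giving linear traces and the other for about six replicates per pectin, each pectin with its own enzyme-free blanks. Choose the fastest reproducible blank-corrected rate. I expect the 30% jar to win, with moderate confidence, and I am much surer that the comparison will pick a suitable jar. The plot will describe these three products, without establishing methylation as the cause.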